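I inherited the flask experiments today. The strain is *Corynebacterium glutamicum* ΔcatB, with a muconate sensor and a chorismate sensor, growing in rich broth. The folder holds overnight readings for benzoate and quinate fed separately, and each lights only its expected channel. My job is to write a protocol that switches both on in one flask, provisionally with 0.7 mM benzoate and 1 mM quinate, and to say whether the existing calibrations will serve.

My first thought is that they will, since quinate cannot reach muconate without protocatechuate decarboxylase. But that only tells me where carbon can go. Nothing in the folder shows how cells handle benzoate while they are also consuming quinate. In this background quinate amplifies the benzoate signal despite doing nothing to that channel alone, so I should plan for a brighter mixture.

I'll begin by titrating each compound in the actual two-sensor strain, because both dynamic ranges may have shrunk. I want doses below saturation, with density recorded. The proposed benzoate is not far from the roughly 1 mM above which signal and growth can suffer.

The comparison that matters most needs four flasks per biological replicate: unfed, benzoate (A), quinate (B) and both. I'll read both channels by cytometry so that extra biomass cannot pass for brighter cells. For muconate, I'll calculate E = (F_AB − F_B)/(F_A − F_none), swapping the roles of A and B for chorismate. If E exceeds 1 by more than the replicates vary, the old calibration won't serve.

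Could I just use less quinate? I'll run a dilution series, but 0.1 mM is enough for enhancement, so I won't count on it. I'll also repeat the comparison without the chorismate reporter, where I expect the effect to remain.

The likely cure is deleting qsuB. Its enzyme diverts quinate carbon to protocatechuate, in the branch of the β-ketoadipate pathway beside the one benzoate enters. I'll rerun all four flasks in that mutant, expecting the mixture to match benzoate alone. Then both sensors get new curves. The benzoate response should hold, but quinate should give more chorismate signal, probably because more carbon stays in the shikimate pathway.

The mechanism is unsettled, and the evidence covers only fluorescence in this host and type of medium. I'll report my own E, and make no claim about muconate output without LC-MS.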